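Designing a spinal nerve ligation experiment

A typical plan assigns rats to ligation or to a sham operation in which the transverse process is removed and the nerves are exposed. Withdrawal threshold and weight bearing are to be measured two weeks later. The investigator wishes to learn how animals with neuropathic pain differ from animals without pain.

That aim calls for age-matched naive rats, tested on the same schedule. Among young male Wistars, at least some shams remain hyperalgesic on the operated side at two weeks, and both planned readouts miss it. The finding is not uniform across laboratories, so each should examine its own animals.

A practicable, though painful, test is run at baseline and endpoint. Press filaments of 0.008 to 100 g against the sole in rising order, five times apiece, leaving at least 5 s between applications. Using coded recordings that hide the back, assign 0 to no response, 1 to slight contraction without movement, 2 to withdrawal, 3 to moving the body away, and 4 to licking or biting. Plot mean score against force, and find the area beyond the preoperative threshold and above score 1.2. Subtract the baseline area, retaining the sign.

Let naive test-retest variability define a meaningful excess. Shams count as recovered on this measure when ligated rats score high and the sham-minus-naive confidence interval falls completely below that excess. Otherwise, carry both control groups through the analysis.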